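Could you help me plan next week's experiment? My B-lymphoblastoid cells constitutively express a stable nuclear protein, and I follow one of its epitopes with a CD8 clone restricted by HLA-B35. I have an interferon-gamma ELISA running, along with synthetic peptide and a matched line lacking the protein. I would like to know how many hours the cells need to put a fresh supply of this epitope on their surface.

Use the standard brief acid wash. A longer treatment, 20 minutes on ice, becomes relevant for class II epitopes, which are considered resistant to short exposures. HLA-B35 is class I, so one to three minutes in cold citrate/phosphate at about pH 3 should suffice. Neutralise, wash and reculture, fixing aliquots immediately and through the following day. Assay them below saturation, subtract the antigen-negative background, and divide by the similarly corrected response to untreated cells. Check that the cells survive and that recognition starts near zero, then read off the recovery time.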